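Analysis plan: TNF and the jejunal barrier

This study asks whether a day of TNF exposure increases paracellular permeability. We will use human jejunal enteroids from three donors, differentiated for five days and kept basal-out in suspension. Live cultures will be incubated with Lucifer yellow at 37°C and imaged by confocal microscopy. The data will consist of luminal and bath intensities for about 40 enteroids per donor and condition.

The primary outcome will be retention of preloaded dye. Healthy enteroids of this type can concentrate Lucifer yellow, probably through lumen-facing BCRP, so counting bright lumens as leaky could make TNF appear protective. Because evidence is sparse and laboratories differ, a pilot will verify accumulation and its plateau for each donor.

After confirming polarity by ZO-1 staining, we will load with 100 µM dye for about 30 minutes and image for 90 minutes in calcium-containing medium. Retention is R(t)/R(0), where R is luminal divided by adjacent bath intensity and time zero ends loading. We will then add EDTA in excess of divalent cations and reimage after 30 minutes, expecting R to fall toward one.

An intact enteroid must load, retain and release, with the cutoff chosen to separate untreated and EDTA controls. Nonloaders will be reported as ambiguous, and small, thin-walled, stem-like enteroids will be counted separately.

Parallel samples will undergo bath washout to reveal leaks masked by pumping, or loading with the BCRP inhibitor Ko143, since TNF might alter transport.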